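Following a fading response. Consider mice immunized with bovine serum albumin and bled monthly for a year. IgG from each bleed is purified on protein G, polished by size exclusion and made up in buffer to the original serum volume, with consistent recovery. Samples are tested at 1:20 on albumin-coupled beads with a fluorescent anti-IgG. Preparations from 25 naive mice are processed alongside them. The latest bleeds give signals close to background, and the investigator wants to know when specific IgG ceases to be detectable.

Weak late signals deserve a look at what was in the well. When fresh or promptly frozen serum is applied to beads, active complement can obstruct detection and make a response seem to end early. In that setting, heating at 56°C for 30 minutes may help. Experience varies between laboratories, so anyone assaying whole serum should check paired heated and unheated aliquots.

Here the wells contain purified IgG in buffer. Complement was removed during purification, so there is no reason to heat the samples, and the usual analysis applies.

Calculate the cutoff as the mean plus three standard deviations of the median fluorescence values from the 25 naive preparations. Confirm that antigen-free beads stay near background and that a positive preparation loses signal steadily on dilution. For each mouse, identify the last bleed above the cutoff. The loss of detectable IgG lies between that bleed and the next. Describe the later samples as not detected under these conditions, since antibody may persist below the assay's sensitivity.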